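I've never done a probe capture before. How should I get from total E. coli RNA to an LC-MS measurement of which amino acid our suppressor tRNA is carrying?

Capture the tRNA with a biotinylated DNA probe, then use RNase A to release its terminal aminoacyl-adenosine for LC-MS. Keep everything near pH 5 and cold where possible, because the ester hydrolyses readily.

1. Start with 100 to 500 µg of RNA extracted with cold acid phenol and 0.3 M sodium acetate.
2. Add 200 to 500 pmol of a roughly 30-base probe spanning the suppressor's most distinctive region, usually the anticodon arm.
3. Anneal in 50 mM sodium acetate, 0.5 M NaCl and 1 mM EDTA, heating to 65 °C for two minutes and cooling over ten.
4. Bind for 20 minutes at room temperature to just enough streptavidin beads to hold all the probe, starting with a rated oligonucleotide capacity about 1.25 times the probe amount. Surplus beads can cost much of the signal in a small digest, possibly by hindering the RNase.
5. Wash three times with annealing buffer, then three times with cold 100 mM ammonium acetate.
6. Digest in 30 µL of that ammonium acetate with about 1 µg RNase A for 15 minutes at room temperature.
7. Add formic acid to 1%, remove beads and protein, and run promptly on C18 in positive mode, starting nearly fully aqueous.

Look for the amino acid's neutral mass plus 250.093, searching all twenty natural ones too. Two isomer peaks are normal.

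Include cells lacking the suppressor, and practise on an abundant native tRNA. If the signal is weak, try more RNA before more beads. If your product elutes in the void, switch to HILIC.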